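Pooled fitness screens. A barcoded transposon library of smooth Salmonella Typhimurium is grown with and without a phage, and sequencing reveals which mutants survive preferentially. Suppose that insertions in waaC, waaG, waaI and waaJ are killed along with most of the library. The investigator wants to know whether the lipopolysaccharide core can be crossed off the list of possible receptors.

Barcode counts report killing by any route. These insertions eliminate O-antigen along with core sugars, so cells may die through an unmasked protein even when wild-type infection requires the core.

Examine waaB separately, because its loss removes a branch galactose while sparing O-antigen. Insertions can disturb neighbouring genes, so build a clean deletion and confirm its normal ladder. Assay plating and adsorption individually, including on the truncations that died. Resistance that disappears when waaB is restored demonstrates a need for that galactose, whereas susceptibility leaves the other core sugars in question.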